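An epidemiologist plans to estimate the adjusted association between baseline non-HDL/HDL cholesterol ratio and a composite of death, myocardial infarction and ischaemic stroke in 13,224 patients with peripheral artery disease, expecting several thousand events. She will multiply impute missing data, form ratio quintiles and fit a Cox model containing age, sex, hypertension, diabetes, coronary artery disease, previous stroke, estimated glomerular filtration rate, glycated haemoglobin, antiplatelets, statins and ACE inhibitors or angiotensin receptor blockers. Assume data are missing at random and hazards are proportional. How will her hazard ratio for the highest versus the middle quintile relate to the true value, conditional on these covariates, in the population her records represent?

I'll ask what each step does besides its intended job. Adjustment brings in overlapping variables, such as diabetes with glycated haemoglobin, and hypertension with its drugs. That overlap widens the uncertainty of their own coefficients, but it threatens the ratio's coefficient only if they jointly come close to predicting quintile membership. Statins and diabetes shift lipids, but nowhere near that much, and several thousand events amply support about fifteen parameters.

Imputation fills gaps, but it can also dilute an association if it ignores the outcome or forces a curved relationship to be straight. With data missing at random, a properly specified imputation that includes the event indicator and cumulative hazard, and allows for curvature, avoids this. Nothing suggests she will do otherwise.

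Forming quintiles discards variation within groups, but her target is itself a quintile contrast, and the cut points will be precise in 13,224 patients. Unmeasured frailty would matter for a causal claim, whereas she wants the association conditional on these covariates.

I expect her hazard ratio to be approximately unbiased, differing from the true value by ordinary sampling error. With roughly 600–1,000 events per quintile, the 95% interval, pooled by Rubin's rules, should extend roughly 10–12% either side of the estimate.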